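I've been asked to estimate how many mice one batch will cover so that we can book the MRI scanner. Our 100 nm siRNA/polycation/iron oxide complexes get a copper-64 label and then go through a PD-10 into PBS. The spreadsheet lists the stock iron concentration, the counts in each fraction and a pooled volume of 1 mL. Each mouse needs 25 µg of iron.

I can't count that pool as injectable. Desalting these complexes into PBS can create micron-sized aggregates that may catch in the lungs. I'll pass it through a sterile 0.22 µm PVDF filter, allow for losing about a fifth, and assay the filtrate against standards of our particles. Each injection volume is 25 µg divided by that iron concentration, provided our protocol permits it. Usable filtrate volume divided by injection volume gives my head count. Evidence across formulations is thin, so I'll confirm size and recovery with nonradioactive copper before booking.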